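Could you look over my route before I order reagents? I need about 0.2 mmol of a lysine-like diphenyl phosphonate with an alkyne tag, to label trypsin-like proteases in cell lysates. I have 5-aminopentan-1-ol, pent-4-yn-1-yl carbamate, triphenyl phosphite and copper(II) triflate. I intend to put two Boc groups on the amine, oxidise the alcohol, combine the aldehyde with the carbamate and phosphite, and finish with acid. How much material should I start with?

Your doubly protected amine has to survive a Lewis acid. The second Boc prevents the aldehyde from cyclising, but the catalyst may remove it, and you should expect 5% or less from this Birum-Oleksyszyn condensation. Carry the nitrogen as an azide, which gives roughly 60–70% even with your alkyne.

Heat 5-bromopentan-1-ol with sodium azide in water at 80 °C for 18 hours. Extract into ether and wash out inorganic azide before any contact with dichloromethane, acid or copper. Small azides can explode, so keep batches small, use a shield and never distil.

Oxidise with Dess-Martin periodinane in dichloromethane for 4 hours, from 0 °C to room temperature. Condense with your carbamate, phosphite and catalytic copper triflate in dichloromethane for 16 hours at room temperature, without added reductants. Release the amine with polymer-supported triphenylphosphine in THF for about 72 hours, including water for hydrolysis, and filter.

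These yields rest on few examples and cover only the condensation. Pilot each step, then divide 0.2 mmol by the product of your fractional yields.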